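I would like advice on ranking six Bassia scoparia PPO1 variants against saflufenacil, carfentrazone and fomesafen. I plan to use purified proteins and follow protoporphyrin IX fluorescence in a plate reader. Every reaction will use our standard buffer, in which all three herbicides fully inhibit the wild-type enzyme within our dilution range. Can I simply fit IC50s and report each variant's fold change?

Yes. Choosing a pH for each herbicide matters when the readout is growth of complemented yeast. There, saflufenacil works better at pH 3, carfentrazone works better at pH 6, and surface-applied fomesafen fails at both, so wild type can grow and mask resistance. You are measuring purified enzyme in a buffer where all three already inhibit wild type, which gives every comparison a working reference.

1. Run a dilution series of each herbicide against wild type and all six variants, keeping substrate, DMSO, temperature and enzyme concentration constant.
2. Include solvent-only reactions, plus enzyme-free blanks to correct for spontaneous substrate oxidation.
3. Express each initial rate as a fraction of that protein's uninhibited rate, and fit IC50s from independent replicates.
4. Divide each variant's IC50 by the wild-type IC50 for the same compound. Give a lower bound when inhibition never reaches half.

Record uninhibited activity too, since a resistant enzyme can be a poor catalyst. Keep your one buffer and report the fold changes as planned.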